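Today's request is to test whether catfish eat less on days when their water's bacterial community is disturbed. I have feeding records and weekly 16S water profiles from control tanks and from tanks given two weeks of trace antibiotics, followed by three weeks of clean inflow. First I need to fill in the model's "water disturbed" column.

I can't copy that column from the dosing calendar. Water can take two weeks to shift at low doses and lose the shift within a week of washout, while skin stays altered. I could end up blaming water for lingering effects in fish.

Those timings are tentative, so I'll check each date. I'll enter "disturbed" only where Bray–Curtis distances to same-day controls, at equal read depth, clearly exceed control-to-control and baseline distances. Ambiguous dates stay blank, and exposure history becomes a separate variable.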